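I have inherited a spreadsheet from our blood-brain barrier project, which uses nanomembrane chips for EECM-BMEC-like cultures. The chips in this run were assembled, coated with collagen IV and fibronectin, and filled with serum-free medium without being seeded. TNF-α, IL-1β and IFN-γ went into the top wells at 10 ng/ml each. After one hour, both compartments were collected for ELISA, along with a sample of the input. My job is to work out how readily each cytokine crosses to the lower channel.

These numbers arise as protein diffuses from the well through the coating and pores, with some possibly sticking to surfaces along the way. A generous input helps keep the small amount that crosses within reach of the ELISA.

The 10 ng/ml would worry me if it had been left overnight on serum-free EECM-BMEC-like cells. That mixture can cause cell loss at 50 to 100 pg/ml each, and passage would then reflect holes. But these chips were never seeded. There is no monolayer to injure, so I can keep the concentration and do the ordinary transport calculation.

First, I will convert the ELISA signals using each cytokine's standard curve, accept only readings in the quantifiable range, and correct for dilution.

Second, I will calculate permeability as P = Ct·V/(Ci·t·A). Ct is the concentration collected from below, V is the collected volume in cm³, Ci is the measured input concentration, t is 60 minutes and A is the membrane area in cm². The result is in cm/min. It already describes the coated chip, so I have no endothelial contribution to separate out.

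Third, I will check that the lower concentration stayed small relative to the upper one and that the well was not much depleted. The simple formula assumes a nearly constant driving difference. If that fails, I will flag the value as an underestimate and ask for a shorter collection.

Fourth, I will add the amounts recovered above and below and compare the sum with the amount loaded. A shortfall could mean adsorption or incomplete collection, which I should not confuse with slow passage.

Finally, I will report each cytokine's apparent permeability and recovery, showing the individual chips with their mean and spread. That answers the question with the data I already have.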